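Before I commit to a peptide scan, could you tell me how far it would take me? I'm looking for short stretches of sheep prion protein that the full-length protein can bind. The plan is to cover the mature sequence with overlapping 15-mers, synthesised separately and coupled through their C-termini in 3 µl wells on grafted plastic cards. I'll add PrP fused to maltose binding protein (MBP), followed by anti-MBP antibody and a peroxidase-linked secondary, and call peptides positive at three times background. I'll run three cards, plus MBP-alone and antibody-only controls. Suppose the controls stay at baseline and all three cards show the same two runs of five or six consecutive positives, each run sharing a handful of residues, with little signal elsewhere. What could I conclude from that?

Consider what the probe encounters on the card. It spends the incubation over a dense layer of tethered peptides, and then has to stay attached through washes and two antibody steps. During that time, some MBP-PrP may associate into oligomers, which can hold several peptides at once and survive washing better than monomers. This is plausible for PrP even with a solubilising tag, and it could considerably inflate apparent affinity. General stickiness, however, should light up many hydrophobic or charged peptides, whereas you have two discrete runs on a quiet background. Oligomers would mainly limit what you can say about binding strength and which form binds.

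The probe may also meet different amounts of peptide in different wells, because synthesis and coupling vary, and three cards made from the same stocks would share those differences. To explain your pattern, though, manufacturing variation would have to raise five or six separately made neighbours above threshold, twice, in step with a shared sequence. That is unlikely. Variable yield is much more likely to change the heights within a run or hide an occasional positive. Your baseline controls also make binding by MBP or the detection antibodies an unlikely explanation.

You could reasonably conclude that full-length PrP, as this fusion, binds two short linear regions of its own sequence under your conditions, with the shared residues in each run being the likely binding cores. That is what you set out to find, so I would go ahead. The scan won't give affinities, identify the partner surface on the probe, or show that these stretches are exposed in folded PrP or involved in conversion, and negative regions could still contribute to conformational sites. The natural follow-up is alanine substitution of the cores and competition with resynthesised soluble peptides, using freshly size-fractionated probe.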